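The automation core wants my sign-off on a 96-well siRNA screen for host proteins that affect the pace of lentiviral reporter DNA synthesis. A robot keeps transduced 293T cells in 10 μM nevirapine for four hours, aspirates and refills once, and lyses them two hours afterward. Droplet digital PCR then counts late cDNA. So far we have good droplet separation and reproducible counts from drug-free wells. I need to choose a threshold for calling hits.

Before choosing a threshold, I need to know whether anything happens in those two hours. This pulse can leave synthesis nearly stalled after refeeding, and precise counting would then just rank background.

The robot adds a concern. Leaving 10 μL in a final 100 μL gives 1 μM drug. Using rate = 1/(1 + C/K), with K around 0.1 μM, I get one-eleventh of normal speed. Better aspiration might not cure everything, because the cause of slow recovery is unproven and the evidence covers few conditions.

My pilot plate will carry drug-free, pulsed and permanently dosed columns through identical robot movements. I will count early and late products at refill, hourly and after an overnight incubation, all relative to one drug-free reference. The pulsed columns must quickly separate from the dosed ones and climb about as steeply as a fresh infection. Spare columns will test extra wash cycles, lower doses and briefer holds.

If none passes, I will recommend dropping the hold and staggering vector addition. Otherwise, our hits might reflect drug recovery instead of copying speed.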